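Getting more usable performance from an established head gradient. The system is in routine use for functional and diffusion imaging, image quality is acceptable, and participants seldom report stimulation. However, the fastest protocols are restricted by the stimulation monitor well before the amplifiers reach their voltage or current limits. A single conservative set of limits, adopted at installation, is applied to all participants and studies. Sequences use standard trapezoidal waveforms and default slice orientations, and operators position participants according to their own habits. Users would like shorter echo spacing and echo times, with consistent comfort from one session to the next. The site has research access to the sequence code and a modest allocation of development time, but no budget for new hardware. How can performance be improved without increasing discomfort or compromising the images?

I would start with slice orientation and waveform shaping, which can buy speed within the existing limits, and standardise positioning at the same time. Recalibrating the limits may offer more, but it takes longer and needs approval.

First, run your two or three most restricted protocols through the stimulation model to find which axis and gradient events set the peak. Try swapping readout and phase directions and tilting the slices by 10 to 20 degrees, since the axes differ in how readily they stimulate. Check distortion and dropout, which will move too.

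Then slow only the offending events. Prephasers, spoilers and diffusion ramps can often be softened or staggered at little cost. For EPI, optimise readout amplitude and ramp time together with ramp sampling, because nerves tolerate higher slew rates over shorter ramps. For diffusion, use gentler ramps to reach a higher plateau. If time remains, try numerically optimised waveforms constrained by the stimulation model, allowing for trajectory measurement and reconstruction changes. Expect modest gains, and avoid the forbidden acoustic bands.

For consistent comfort, give operators one landmark, a fixed crown spacer and a standard chin angle, and verify the glabella's offset from isocentre on the localizer. Pilot positions 1 to 2 cm further out. In an asymmetric coil, this can substantially raise the threshold of the face-stimulating left-right axis, with less effect on the others. The gain depends on the coil, so measure it, and expect distortion and resolution loss to become limiting beyond about 2 cm. The monitor will not credit this improvement by itself.

To turn that margin into speed, measure thresholds in about 20 to 30 volunteers spanning your users' ages and sizes, with ethics approval, using each axis and your real readouts. Test in the scanner at the deepest position you will allow, and include young adults, since older volunteers can give limits too high for them. Few complaints suggest headroom but do not establish it. Take the results to the vendor and safety committee for revised limits, possibly by age group, and keep the monitor active.

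Before release, compare old and new protocols for ghosting, temporal SNR, diffusion values and comfort ratings, keeping ongoing studies on their current settings. If the gains fall short, more parallel imaging or partial Fourier will shorten echo times, at some cost in SNR or sharpness.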